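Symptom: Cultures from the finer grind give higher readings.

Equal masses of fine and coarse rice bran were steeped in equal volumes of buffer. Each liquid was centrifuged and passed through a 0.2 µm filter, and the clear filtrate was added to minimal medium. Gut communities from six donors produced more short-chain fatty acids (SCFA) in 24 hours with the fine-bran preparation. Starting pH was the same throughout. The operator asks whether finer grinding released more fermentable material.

That is the reasonable reading, and the ordinary paired analysis applies.

Grind comparisons need extra care when solids sit in the culture. Even non-nutritive particles can modestly raise SCFA, finer ones more, and this can persist after 24 hours in 5% glucose. Evidence differs among labs, so anyone culturing with solids should check for it using inert beads of several sizes and masses in medium containing fermentable carbon.

Here, the bran was filtered out before inoculation. Neither culture contains bran particles, so grinding can act only through what passed into the liquid. Bead controls would imitate something these tubes never held. Proceed as follows.

1. Confirm from the records that steeping time, temperature and the volume of filtrate added were equal. A difference in any of these would change the dose independently of grinding.
2. Check that the SCFA readings fall within the calibration range, and apply any dilution factors.
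3. Subtract any acids present at time zero, because an extract can bring some of its own.
4. Compare each extract with the same donor's buffer-only culture to see how much production it supports above the medium alone.
5. Calculate fine minus coarse for each donor, averaging technical replicates first. Report the mean difference with its 95% confidence interval. For six donors, this is the mean ± 2.57 × the standard deviation of the differences / √6.
6. To support the explanation directly, measure total carbohydrate in the two filtrates and in the spent media. Greater supply and consumption with the fine extract would fit the interpretation.

If the interval lies above zero, report that finer grinding gave an extract supporting more SCFA production, consistent with greater release of soluble nutrients. Keep the conclusion to extracts prepared this way, since fermentation of the whole bran was not measured.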